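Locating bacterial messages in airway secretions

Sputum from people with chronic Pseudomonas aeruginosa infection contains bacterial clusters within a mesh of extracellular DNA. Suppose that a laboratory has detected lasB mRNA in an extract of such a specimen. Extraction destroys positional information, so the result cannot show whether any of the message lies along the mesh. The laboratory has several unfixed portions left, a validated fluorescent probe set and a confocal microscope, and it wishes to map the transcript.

Most workers would first hybridise an untouched portion to preserve its structure. This yields little signal, because RNA on the fibres is complexed with DNA and largely inaccessible. Some of that DNA must be cut before probes can bind.

Incubate separate portions for 30 minutes at 37°C with RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL, in calcium-supplemented 100 mM Tris (pH 7.5) containing 25 mM MgCl2. After rinsing, equilibrate for 15 minutes at 22°C in 40% formamide in 1× SSC. Hybridise overnight at 37°C, wash and counterstain the DNA.

The working dose is the lowest at which continuous fibres are clearly labelled. Brightness may rise by about an order of magnitude, but the margin is narrow: a few times the top dose can dissolve the specimen. Scrambled and sense probes are informative only on equally digested material, while the enzyme-free portion serves as the structural reference.

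Experience with sputum is limited, so each laboratory should titrate its own material and every enzyme batch. The resulting map shows accessible RNA, and specimens are comparable only when digested identically.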